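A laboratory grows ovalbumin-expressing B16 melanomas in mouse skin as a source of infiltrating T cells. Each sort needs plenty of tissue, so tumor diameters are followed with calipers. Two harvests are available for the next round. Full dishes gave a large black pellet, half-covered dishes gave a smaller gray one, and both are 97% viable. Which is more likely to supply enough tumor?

Start with what happens in the dish. Crowded B16 cells darken and turn dendritic, probably differentiating into a slower-growing state. Their membranes remain intact, so they still exclude trypan blue. Tumors, however, require proliferation. It follows that equally viable harvests can differ, with the black one giving smaller or missing tumors.

Choose the gray harvest, keep every passage below 80% confluence, and replace the overgrown culture from frozen stock. Since pigmentation varies among sublines, compare pellets with a sparse culture and with eventual tumor diameters before rejecting batches on color alone.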